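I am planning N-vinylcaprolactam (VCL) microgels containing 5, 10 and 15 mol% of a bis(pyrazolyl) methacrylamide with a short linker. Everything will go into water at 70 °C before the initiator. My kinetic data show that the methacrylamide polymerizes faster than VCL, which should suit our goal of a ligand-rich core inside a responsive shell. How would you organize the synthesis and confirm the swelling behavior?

Change the recipe first, because faster reaction does not guarantee a shell. In batch, monomers like yours can shut VCL out. Expect roughly double the intended content at lower feeds, and possibly neat spheres of almost pure comonomer, with no collapse, at 15 mol%.

1. Switch to a long-spacer pyrazole methacrylate if possible, since these track the feed across your range. The evidence is narrow and does not separate spacer length from the polymerizable group.
2. Otherwise, initiate VCL and crosslinker alone and inject comonomer about three minutes later. Some enrichment will remain, so tune the delay against measured composition.
3. Dialyze and dry each product, then take proton NMR of m grams in deuterated chloroform with weighed benzyl benzoate. Use an unobstructed pyrazole peak above 6 ppm.
4. Calculate comonomer moles as n = n_standard × (I/H)/(I_standard/H_standard), with integrals I and proton counts H. Ignoring crosslinker, VCL moles are v = (m − nM)/139.2 for comonomer molar mass M. The comonomer fraction is n/(n + v).
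5. Compare diameters at 20 and 50 °C before committing to full ramps.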